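## Rat data can hide exhaled label in mice

In radiolabel disposition work, mice can exhale label from a nonvolatile, ring-labelled compound even when rats exhale almost none. Skipping expired-air traps in mice on the strength of rat data is therefore unsafe. After oral or intravenous dosing with one such compound, mice exhale a few percent of the dose as ¹⁴CO₂, roughly five to ten times as much as rats. Any uncollected elimination route biases absorption low when you calculate it by summing recovered label.

Oral mouse data are not a safe ceiling for dermal work either. At a low dermal dose, CO₂ traps can hold about a quarter of the label counted as absorbed, though this figure rests on sparse, highly variable measurements that do not separate route from dose or collection time.

## Collect expired air

House mice singly in glass metabolism chambers, covering dermal sites with a steel mesh guard. Draw chamber air through two isopropanol traps for volatile organics, then two 1 N NaOH traps for CO₂, all on wet ice.

As a starting schedule, collect traps and urine at 4, 8, 12, 24, 48 and 72 hours, rinsing cages each time, and collect feces daily. Count triplicate trap aliquots by liquid scintillation. At termination, wash and excise the dose site and collect tissues and gut contents.

Sum excreta, expired label and tissues as the absorbed dermal dose. Report dose-site skin, unabsorbed dose and total recovery separately. Trapping captures otherwise missed label but does not guarantee a complete mass balance.

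## Why label escapes

Nonvolatile compounds can yield volatile metabolites, and metabolism differs between species. One possible explanation here is that mice open and oxidize the labelled ring more readily than rats. After dermal dosing, breakdown on the skin or impurities could also contribute, and counting that label would overstate absorption. Traps aid recovery whichever source is responsible.

## The check

Before dropping traps, run a few mice with them at the intended route, lowest dose and full duration. Drop them for those conditions only if recovery is near complete and trapped label is negligible relative to the absorbed dose.

## Scope and default

This behavior is known for single doses of ring-labelled dithiobisbenzanilide (DTBBA) in B6C3F1/N mice. In Sprague Dawley rats given it orally or intravenously, omitting traps changes little. For other compounds, other strains and dermally dosed rats, treat exhalation as unknown until measured.

By default, collect CO₂ and volatiles in mouse radiolabel studies, including dermal ones.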